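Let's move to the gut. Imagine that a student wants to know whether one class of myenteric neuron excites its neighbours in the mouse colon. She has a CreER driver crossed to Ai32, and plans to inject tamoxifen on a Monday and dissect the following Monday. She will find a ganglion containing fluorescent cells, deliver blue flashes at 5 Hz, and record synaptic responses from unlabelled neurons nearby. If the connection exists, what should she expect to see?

She may see responses, but she could also see nothing from a perfectly good connection. Fluorescence doesn't tell her that a flash brings the cell to threshold.

We know this from the spinal dorsal horn. In young Nos1-CreER;Ai32 mice, modest light produces only small depolarizations a week after tamoxifen, with no spikes. At three weeks the photocurrents are much larger. Opsin probably builds up over that time, though age may contribute. For her driver in the colon, this is a risk to check, and the timing may differ.

Her trains need checking too. Even with constitutive expression, Nts-Cre and Bhlhe22-Cre interneurons in unsliced cord often miss at 2 Hz, whereas calretinin and parvalbumin interneurons, in slices under different illumination, follow 10 Hz. We don't know why, so she can't borrow either outcome.

What should she do? First, she should allow about three weeks after tamoxifen as her starting point.

Second, she should patch the fluorescent neurons themselves, in the preparation and light she will use for mapping. She gives ten 5 ms pulses at 0.1 Hz, ten at 2 Hz and ten at 10 Hz, counting how many produce spikes. Then she clamps at −70 mV and measures the current during 500 ms of light.

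Third, she acts on what she finds. Tiny currents without spikes call for a later test or more light. Large currents with poor spiking mean that waiting may not help. If only the faster rates fail, she drops them.

Fourth, she records from the neighbours, beginning with ten 5 ms pulses at 0.1 Hz. She looks for short latencies that barely vary, and tests apparently direct inputs in tetrodotoxin plus 4-aminopyridine.

So tell her to move the dissection back two weeks, and to put her first electrode on a labelled cell.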